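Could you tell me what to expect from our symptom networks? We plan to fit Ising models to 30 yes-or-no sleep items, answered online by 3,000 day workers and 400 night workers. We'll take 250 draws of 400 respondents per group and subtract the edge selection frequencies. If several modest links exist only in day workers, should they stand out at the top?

I suspect that they will stand out less than you hope, because you are seeking effects in the very group whose sample you reduce. Selection methods drop weak dependencies when observations are scarce. Equal draws thus remove spurious differences caused by unequal power, and real differences along with them.

A link found reliably among 3,000 day workers may appear only sporadically among 400, leaving its score buried in noise. In causal graph searches that loss usually outweighs the benefit. For Ising models, check by simulating known differences at your sizes and comparing full and reduced draws on AUROC and precision-recall area.

I would start by bootstrapping the groups at 3,000 and 400 and ranking by day minus night frequency, accepting that some weak shared links will intrude. If you also want night-only links, that is where matching should help or do little harm: subtract the frequency in draws of 400 day workers, without replacement, from the night bootstrap frequency.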